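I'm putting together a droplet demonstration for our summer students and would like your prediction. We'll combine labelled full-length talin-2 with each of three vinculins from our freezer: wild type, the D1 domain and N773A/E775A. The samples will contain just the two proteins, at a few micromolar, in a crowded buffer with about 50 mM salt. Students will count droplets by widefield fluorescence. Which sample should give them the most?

They will probably have nothing to count in any of the three. Wild-type vinculin does not condense talin-2 in this setting. Neither does D1, even though it binds talin, probably because it cannot link talin dimers into a network. N773A/E775A is likely to disappoint too: it targets one of the two contacts holding vinculin's head to its tail, and droplets form when both are disrupted.

I would prepare the demonstration this way.

First, make a fourth protein, full-length vinculin N773A/E775A/K944Q/R945Q/K1061Q. This is the one that should give micrometre-sized droplets. Also make a version with A50I on top of those five changes. It cannot bind talin, so it joins wild type as a negative control.

Second, check your talin stock. You want talin-2 with L435G, which limits cleavage. Don't top up with talin-1 if you run short, as it yields far less condensate. Leave the vinculins unlabelled.

Third, prepare 10 mM imidazole at pH 7.5 containing 50 mM KCl, 1 mM each of MgCl2, EGTA and DTT, 0.2 mM ATP and 0.25% methylcellulose (4000 cP). Supplement it with 15 mM glucose, 100 µg/mL glucose oxidase and 20 µg/mL catalase.

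Fourth, rehearse at two or three protein concentrations. Combine talin with each vinculin, dilute into the buffer and wait an hour at room temperature before imaging. Keep salt identical across samples, since salt can open talin and encourage condensation by itself.

Fifth, inspect the negative controls before counting. Droplets there point to nonspecific condensation or talin that was already open. If they are clear and N773A/E775A nevertheless makes droplets, one disrupted contact is enough in your conditions.

For the class, choose a concentration at which the five-mutation sample is full of droplets and both controls are empty, and use your freezer proteins as the comparisons.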